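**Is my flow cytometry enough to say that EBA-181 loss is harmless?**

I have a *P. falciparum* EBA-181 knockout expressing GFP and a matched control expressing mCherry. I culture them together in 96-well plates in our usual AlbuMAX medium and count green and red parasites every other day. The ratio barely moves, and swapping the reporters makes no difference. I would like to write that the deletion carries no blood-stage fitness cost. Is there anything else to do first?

Run the co-culture in human serum and AlbuMAX at the same time before writing that. The supplement can change the cost of losing an invasion ligand from barely measurable to large enough that the mutant almost disappears in two weeks. Your reporter swap cannot detect this, because both versions grew in the same medium.

Divide one batch of base medium, adding 10% non-immune, blood-group-compatible serum to one half and 0.5% AlbuMAX II to the other. Grow each line alone in each for two cycles, so that the shock of switching is not scored as a cost. Combine synchronized rings 1:1 in replicate wells with the same red cells, and read them at mixing and every cycle for seven or eight cycles.

For each well, the cost is minus the slope of ln(knockout count/control count) against cycle. Give both media's values and test the cycle-by-medium interaction.

The evidence for this effect mainly concerns EBA-140, so your protein may behave differently. If both ratios stay level, write that you detected no cost in those two media.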